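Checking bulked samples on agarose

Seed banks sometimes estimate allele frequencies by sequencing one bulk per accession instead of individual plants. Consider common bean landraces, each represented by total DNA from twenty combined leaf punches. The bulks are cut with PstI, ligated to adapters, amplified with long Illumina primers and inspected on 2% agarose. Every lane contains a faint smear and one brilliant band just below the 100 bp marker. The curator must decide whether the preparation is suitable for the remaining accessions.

A band in this position is habitually scored as primer dimer. In bean PstI libraries, however, a dominant product of about 90 bp is probably amplified from mitochondrial DNA, whether the samples are bulks or individuals and whether a gel or a chip displays it. Cutting it away conceals the problem after it has already competed with the library.

The preparation should be altered at extraction and at amplification. Frozen leaf powder is dispersed in 0.5% Triton X-100, 1% beta-mercaptoethanol, 50 mM NaCl and 100 mM Tris-HCl at pH 8. The detergent opens the organelles, and a 10-minute spin at 200 g leaves their DNA in the supernatant. Only the pellet is extracted.

PCR then alternates between 95°C and 72°C, for 20 seconds each, over about 24 cycles. It begins with 2 minutes at 95°C and closes with 5 minutes at 72°C. Sufficiently long primers still bind adapters under these conditions, while partial matches become unstable.

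Partial annealing remains an inferred mechanism. The curator should verify on an unselected aliquot that the band fades and the smear persists, then excise 200 to 500 bp.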